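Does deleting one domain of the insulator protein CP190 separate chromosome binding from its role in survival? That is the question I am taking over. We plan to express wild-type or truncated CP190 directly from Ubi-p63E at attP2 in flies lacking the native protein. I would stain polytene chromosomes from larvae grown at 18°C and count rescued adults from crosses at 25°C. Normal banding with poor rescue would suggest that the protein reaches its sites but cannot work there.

That inference needs the stained animals and the counted animals to have comparable amounts of CP190. Otherwise I could be looking at binding at one dose and survival at another.

My instinct says a ubiquitin promoter gives steady levels, or perhaps less protein in the cold, like GAL4/UAS. That instinct fails for wild-type MSL1 and MSL2-FLAG co-expressed from Ubi-p63E at 86Fb: in adult msl-1-null females, both are more plentiful at 18°C than at 25°C. The cause could lie in the promoter or in those proteins, and the effect is unproven for CP190, attP2 or larvae. So I can assume neither extra protein nor equal protein, and a direct measurement is the place to start.

First, I'll give the truncation and its wild-type control the same transgene copy number, and only compare them within a temperature.

Second, for each construct I'll distribute the eggs of one cross between 18°C and 25°C. I'll dissect salivary glands from wandering third instars of one sex, matching by stage because cold larvae develop more slowly. Whole adults would be easier, but wouldn't tell me about the tissue I stain.

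Third, I'll run both extracts on the same gel at full, half and quarter loads, and normalize to a total-protein stain. I'll probe CP190 and partners such as Su(Hw). The dilutions will show whether band strength tracks the amount loaded.

Fourth, I'll confirm any difference with a separately reared batch.

If the levels are similar, the original plan stands. If they differ either way, my first move will be to set the rescue crosses at 18°C alongside the larvae for spreads. In that event, I will write that the truncation binds but fails to function only once both observations hold at the same temperature.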